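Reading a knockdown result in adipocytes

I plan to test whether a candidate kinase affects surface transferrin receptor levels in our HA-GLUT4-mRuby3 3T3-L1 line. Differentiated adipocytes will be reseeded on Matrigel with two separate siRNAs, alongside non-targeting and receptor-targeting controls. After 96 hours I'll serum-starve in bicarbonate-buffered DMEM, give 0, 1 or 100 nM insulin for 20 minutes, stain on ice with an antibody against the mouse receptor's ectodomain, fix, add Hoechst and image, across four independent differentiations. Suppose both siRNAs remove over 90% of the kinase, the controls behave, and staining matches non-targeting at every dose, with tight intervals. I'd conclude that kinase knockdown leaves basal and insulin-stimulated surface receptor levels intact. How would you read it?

Antibody applied to intact, chilled cells reports the receptor ectodomain accessible at the surface, which is the quantity you want. Ice largely stops trafficking, and staining before fixation keeps the large endosomal pool out of reach. The mouse-specific target also suits 3T3-L1 cells, and the HA tag on GLUT4 gives this antibody no obvious reason to bind.

The main danger with a null result is a signal that would stay constant whatever the receptor did. Adipocyte autofluorescence, antibody sticking to Matrigel or mRuby3 leaking into the detection channel could each provide such a floor. Your receptor-targeting siRNA addresses all three, because none should fall when the receptor is removed. Its behaving as expected shows that the stain is receptor-dependent and can register a loss.

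A second possibility is that the cells never respond to insulin, perhaps because bicarbonate medium drifts alkaline during handling, making the stimulated comparisons merely repeats of the basal one. I take well-behaved controls to include the expected insulin-induced rise in non-targeting cells, which rules that out and shows the stain can register an increase. The 1 nM dose also covers a sensitivity shift that 100 nM might hide. Competition from transferrin is unlikely to matter after serum starvation, and would have to offset a real effect at every dose.

Residual kinase could be enough to do its job, or the cells could compensate over 96 hours. Endocytosis and recycling could also change together without altering the surface pool. These would undermine a claim that the kinase has no role in trafficking, but you are claiming only that knockdown leaves surface levels intact.

I would go ahead as planned and read the result as you do. With two effective siRNAs, responsive controls and tight intervals, I am fairly confident that the risk of missing a meaningful change in surface receptor under these conditions is low.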